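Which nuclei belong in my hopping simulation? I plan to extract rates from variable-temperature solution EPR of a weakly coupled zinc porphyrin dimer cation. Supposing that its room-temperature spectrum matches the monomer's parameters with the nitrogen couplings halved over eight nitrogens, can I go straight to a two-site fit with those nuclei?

Add protons, because nitrogen-only exchange fits can be poor despite that match. Is hopping's modulation of unresolved proton couplings to blame? My guess is partly, though omitting their static broadening could account for it alone. Including them gives closer fits, if not necessarily better rates. Fit a spin-distribution model to frozen-solution ¹H ENDOR of the dimer and a linker-bearing monomer. For the residual width, you could refit the monomer with the resulting couplings. Then exchange the five largest isotropic proton couplings together with nitrogen, and fit rates only where tumbling remains fast.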